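Troponin, a protein that escapes from injured heart cells, can be plentiful in a mouse's blood hours after a harmful dose, yet normal when illness appears days later. Probably the leak subsides and the protein is cleared. In general, a response may be over well before the moment chosen to catch it.

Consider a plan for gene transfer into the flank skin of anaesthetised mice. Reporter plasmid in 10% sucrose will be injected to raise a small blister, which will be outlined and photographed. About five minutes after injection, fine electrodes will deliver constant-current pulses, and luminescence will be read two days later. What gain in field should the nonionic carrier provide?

The decisive step comes some time after the change on which it depends, and meanwhile the body is free to reverse that change. Low conductance corresponds to raised troponin, and the pulse to the blood sample. Since the field at fixed current varies inversely with conductance, any recovery will make the gain smaller than intended.

In mouse muscle, recovery is fast, probably because ions diffuse inward and fluid disperses. About 40% of the drop is lost in one minute, roughly halving expression, and all of it in five. For skin, a similar loss is only a suspicion. Settle it by pulsing separate sites at zero, one and five minutes, measuring expression and estimating the gain as baseline conductance divided by conductance during the pulse. Until then, arm the stimulator beforehand, pulse as soon as the blister forms, and photograph afterwards.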